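Dear colleague,

When does "no effect" mean that something is unimportant? Mouse blood stem cells shrug off certain inhibitors of interferon signalling in albumin medium, even at raised doses, yet expand poorly with them in polyvinyl alcohol. Possibly inflammatory cytokines fill the gap in the first medium, although albumin might also soak up the drugs.

Or consider yeast that cannot divide their mitochondria. Mothers still withhold protein aggregates from buds, because continued fusion weaves nets that collect them. Only with fusion disabled too does the defect show. Both examples warn that a preserved result may rest on different support.

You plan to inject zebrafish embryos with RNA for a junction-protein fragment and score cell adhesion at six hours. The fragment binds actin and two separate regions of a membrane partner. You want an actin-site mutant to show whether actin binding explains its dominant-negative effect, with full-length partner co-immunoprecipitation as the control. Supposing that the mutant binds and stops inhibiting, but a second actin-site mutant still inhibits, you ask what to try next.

Your control asks only whether the proteins stay together, and they have two means of doing so. Either can cover for the other, as the nets cover for fission. Your first mutant might therefore have lost a partner contact as well as actin binding, and you would overrate actin's role. This is only my suspicion, as the second mutant could simply retain some actin binding.

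Pulling down a full-length partner cannot show that both contacts survive. Alix Bro1-V I212D passes that test with Gag, yet fails once Gag's p6 region is removed, so its phenotype cannot be pinned solely on its cofactor, CHMP4. Before making a third mutant, delete each of your partner's binding regions in turn. Test wild type and both mutants against these and the intact partner, measuring actin binding alongside. If the first mutant has lost actin and one contact together, write that either or both may be needed for inhibition.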